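Activity attributed to a substance sometimes comes from how it was prepared. Empty plasmid DNA can slow mouse tumours despite passing an endotoxin test. Detergent extraction largely removes this activity without changing the sequence, so an undetected contaminant is probably responsible. Passing the same quality test does not make preparations equivalent.

**Exercise**

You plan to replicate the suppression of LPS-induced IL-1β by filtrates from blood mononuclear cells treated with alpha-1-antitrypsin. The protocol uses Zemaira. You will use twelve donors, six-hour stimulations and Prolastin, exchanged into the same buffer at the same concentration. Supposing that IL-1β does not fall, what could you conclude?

**Solution**

The replication changes the material's source, so any unmeasured property may change too. Matching concentration and buffer, like passing the endotoxin test, offers only partial assurance. Declaring the effect irreproducible would turn a fact about one preparation into a claim about all of them.

Extra cleaning would not help here, because the difference probably lies in the protein itself. Suppression follows its free Cys232 thiol, plentiful in Zemaira, which is purified with a reducing step, and scarce in Prolastin. A null result is therefore expected, even though oxidized protein is the active form against ATP-triggered release. Assay free thiols in both products after buffer exchange, then compare their filtrates within donors before judging the original claim.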